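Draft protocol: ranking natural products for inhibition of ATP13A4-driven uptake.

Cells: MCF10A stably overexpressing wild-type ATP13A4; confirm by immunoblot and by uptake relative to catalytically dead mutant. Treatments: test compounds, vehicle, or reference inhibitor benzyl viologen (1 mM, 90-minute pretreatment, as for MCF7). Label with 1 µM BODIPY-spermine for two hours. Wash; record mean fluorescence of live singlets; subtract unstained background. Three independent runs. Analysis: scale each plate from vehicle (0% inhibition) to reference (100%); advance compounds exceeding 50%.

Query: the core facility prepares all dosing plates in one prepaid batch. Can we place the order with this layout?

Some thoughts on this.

Benzyl viologen suppresses polyamine uptake in MCF7, so one would expect it to provide a reasonable floor here too. Much of the design is reassuring. The dead mutant establishes that the extra uptake needs catalytic activity, live gating limits artifacts from leaky cells, and three runs should handle ordinary variation. Fluorescent natural products could distort individual scores, but they wouldn't spoil the whole batch.

The reference could, because every score is divided by the gap between it and vehicle. What if it barely lowers uptake in your line? Benzyl viologen is a general polyamine uptake blocker, and inhibition in MCF7 doesn't show that it acts on ATP13A4 itself. It could act on surface binding, endocytic delivery or another transporter. In MCF10A overexpressing ATP13A4, a different step may limit accumulation, so it might suppress basal uptake while sparing much of the added component. Your immunoblot and mutant comparison would both pass without revealing that.

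A thousandfold excess over the probe argues for some inhibition, but only if the two compete at the step that matters, and partial inhibition isn't enough to define 100%. If the reference removed just a fifth of the ATP13A4-dependent signal, a compound removing a little over a tenth would advance. With almost no gap, the scores would be mostly noise. Conversely, if it eliminated basal uptake as well, a selective inhibitor could fall short of your cutoff. I can't say that it will fail, but the uncertainty is too large for a single prepaid batch.

I would change the layout before ordering. Add vehicle wells for catalytically dead mutant cells to every plate, and use their signal as 100% inhibition, since that approximates the absence of the activity you're ranking against. Benzyl viologen can stay as a comparator, with no scores depending on it.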